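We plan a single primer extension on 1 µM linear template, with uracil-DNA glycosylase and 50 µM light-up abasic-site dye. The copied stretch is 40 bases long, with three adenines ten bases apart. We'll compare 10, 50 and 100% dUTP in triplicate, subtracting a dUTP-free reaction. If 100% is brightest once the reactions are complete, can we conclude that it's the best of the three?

Many would ask about glow from unbound dye, but your subtraction covers that.

A win for the maximum dose raises another question, because heavy modification can spoil a product: DNA origami with too many protective sulfur linkages misfolds, possibly from weakened pairing. With your labelling chemistry in rolling circle amplification, high dUTP leads for about 100 minutes, yet fractions below about 2% end brighter, probably because clustered dyes quench.

For that reversal, sparsely labelled DNA has to keep accumulating. Your template is copied once and offers only three widely separated uracil positions. A low fraction can't catch up by making more DNA, and even full substitution can't cluster the labels or exhaust the dye. Reducing dUTP merely leaves some positions unlabelled.

So yes, take that result at face value and use 100% for this extension.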